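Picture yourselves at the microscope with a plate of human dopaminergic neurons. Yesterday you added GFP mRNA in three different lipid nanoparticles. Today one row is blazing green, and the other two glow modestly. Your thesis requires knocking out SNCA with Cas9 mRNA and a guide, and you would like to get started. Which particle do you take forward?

That glow appears when one short message gets inside and is translated. An edit takes a long message and a little guide, both working in one neuron. Those are different delivery jobs, and your blazing particle could lead severalfold in green yet manage only half the editing. We have too little evidence to say how common that is. So take all three forward. Fill them with Cas9 mRNA and the same guide, treat triplicate wells equally, and sequence two weeks later. Check survival, compare the indels, and only then drop one.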